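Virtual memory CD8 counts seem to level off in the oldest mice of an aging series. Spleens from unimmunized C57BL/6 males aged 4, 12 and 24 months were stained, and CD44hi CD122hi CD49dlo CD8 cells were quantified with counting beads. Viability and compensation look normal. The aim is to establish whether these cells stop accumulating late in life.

This gate contains Ly49+ regulatory cells that peak in middle age, so their later decline can hide continued growth of Ly49− virtual memory cells. Genotype also shifts the balance, as only the latter evidently require T-bet. Repeat the stain with anti-Ly49 clone 14B11 in its own channel, partition every mouse's gate, and plot each subset per spleen against age. Judge accumulation from the Ly49− curve, using extra mice for the variable oldest group. Evidence across laboratories is mixed, so confirm Helios enrichment in your own Ly49+ cells.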